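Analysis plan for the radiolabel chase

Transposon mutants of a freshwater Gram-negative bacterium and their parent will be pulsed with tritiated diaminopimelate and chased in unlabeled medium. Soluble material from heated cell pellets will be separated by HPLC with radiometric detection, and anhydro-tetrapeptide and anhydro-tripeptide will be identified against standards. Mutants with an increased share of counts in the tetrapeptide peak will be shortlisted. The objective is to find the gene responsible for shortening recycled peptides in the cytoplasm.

Shortlisted genes will initially be described only as altering turnover product composition. Chased label passes through the sacculus before reaching these peaks, so a wall deprived of tripeptide stems by loss of a periplasmic L,D-transpeptidase can mimic defective cytoplasmic trimming. Classification will depend on three further comparisons.

1. UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide will be resolved and quantified. A gain in the former with a decline in the latter will support L,D-carboxypeptidase loss.

2. The insoluble fraction will be saved for sacculus purification and muramidase digestion. Depletion of 3-3 cross-links, tripeptide stems and glycine-exchanged stems will support transpeptidase loss.

3. Each candidate and the parent will be chased again after deletion of the importer gene ampG, with both cells and medium analyzed. Abolition of the anhydro-tetrapeptide difference will support a cytoplasmic role, whereas persistence will suggest an earlier step.

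Candidates with concordant results will proceed to localization and purified-protein assays. Because these signatures have not been established across species, no numerical thresholds will apply. Discordant candidates will remain unassigned while redundant transpeptidases, periplasmic carboxypeptidases and Mpl specificity are examined.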